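Smoothing is meant to suppress noise in brain scans. A version confined by anatomical boundaries averages fewer voxels than ordinary smoothing of equal width, so when the score penalises blur, it can win by doing less. Equal nominal settings can conceal an unequal quantity that drives the score.

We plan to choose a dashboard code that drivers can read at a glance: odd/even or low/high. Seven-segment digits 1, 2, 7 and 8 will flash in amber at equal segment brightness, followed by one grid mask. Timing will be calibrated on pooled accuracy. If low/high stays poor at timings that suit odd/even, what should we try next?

Again the settings match while the effective input may not, and whichever contender benefits will take undeserved credit. Equal brightness corresponds to equal width, and visibility to the amount of averaging. The odd digits light the fewest segments and may vanish most often. Drivers could answer "odd" whenever nothing appears, whereas low/high splits those digits. Odd/even would then look misleadingly legible.

Sharing digits and a mask doesn't make the codes comparable. Run a present/absent pilot, half blanks, and calculate detection sensitivity (d′) per driver and digit at intermediate mask delays. Adjust individual digits' brightness until detection is similar, retest, and compare both codes at those settings.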